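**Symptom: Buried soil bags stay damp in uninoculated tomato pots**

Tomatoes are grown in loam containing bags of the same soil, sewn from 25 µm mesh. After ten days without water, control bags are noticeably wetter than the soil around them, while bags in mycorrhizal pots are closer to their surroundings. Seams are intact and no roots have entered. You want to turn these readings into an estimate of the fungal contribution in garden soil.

**Likely cause:** The drying loam has partly disconnected from the fabric, trapping water in control bags. Hyphae may reconnect it, so subtracting treatments can count relief from an artificial obstacle as a benefit. This mechanism is inferred from limited work.

**Test:** Prepare replicate 5 cm fungus-free cores at pot density, half with bag fabric across the middle. Saturate them and set tensiometers 1.25 cm above and below the middle. Dry from the top, logging potentials and weighing twice daily. A wider potential gap with fabric, at similar flux and pot-like moisture, indicates a barrier.

**Remedy:** Convert moisture outside each bag to potential with the retention curve. Find that value in the upper sensor records, and convert the paired lower readings into expected bag moistures with and without fabric. Mark extrapolations and allow for scatter, distance and drying speed.

**Interpretation:** Control bags should fit the fabric expectation. Colonized bags fitting the fabric-free expectation need only bridging to explain them, whereas drier bags suggest something more. Benefits through soil structure require separate tests on intact cores.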